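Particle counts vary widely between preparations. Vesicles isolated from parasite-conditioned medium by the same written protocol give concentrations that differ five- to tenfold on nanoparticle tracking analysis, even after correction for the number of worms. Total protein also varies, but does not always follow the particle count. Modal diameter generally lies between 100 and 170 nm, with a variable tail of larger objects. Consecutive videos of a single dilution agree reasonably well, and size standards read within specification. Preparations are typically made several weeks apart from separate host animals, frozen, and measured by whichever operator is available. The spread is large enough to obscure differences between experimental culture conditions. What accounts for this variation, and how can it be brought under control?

Most likely the preparations really do differ, because of what happens in culture, with operator settings and freezing adding to the spread. Consistent videos show only that one dilution reads repeatably, and size standards do not validate concentration.

Worm number is a poor measure of secreting tissue, since size, sex and condition vary between hosts, and dying worms shed debris. Host material and bacteria also contribute particles and protein in varying proportions. Standardise infection age, washing and worm density, discard the first few hours of medium, and collect over a fixed window, such as 24 hours, without serum. Record motility and wet mass, and plate every harvest, since antibiotics can hide contamination. For gut worms, also test each harvest for mycoplasma, which escapes plating, copurifies with vesicles and may add to counts. If it appears, reject that harvest and try ciprofloxacin at 10 µg/mL in washes and 5 µg/mL throughout culture, checking that your species tolerates it.

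Measurement comes next, as camera level and detection threshold can shift counts severalfold. Fix both, dilute to about 20 to 100 particles per frame, and include a diluent blank and an aliquot of one pooled reference preparation in every session.

Handling may explain the tail of larger objects. Clear medium before freezing, for example at 500, 2,000 and 10,000 g, and store single-use aliquots in low-binding tubes at -80 °C. Count before and after isolation to catch variable losses on filters or columns.

The quickest way to separate these is to have one operator remeasure several high and low preparations in a single session, with independent duplicate dilutions. If the spread collapses, measurement was responsible. If it persists, split one fresh harvest into three parallel isolations and measure each fresh and thawed. Disagreement there implicates processing or storage, while agreement points back to the cultures. Electron microscopy and 16S qPCR on the extremes can then help identify debris or bacteria.

Some variation between hosts will remain, so divide each animal's worms across all conditions, process and measure them together, and analyse log counts with host as a blocking factor. This pairing is the change most likely to reveal your treatment effects. If worms are scarce, pool across hosts before allocating them.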